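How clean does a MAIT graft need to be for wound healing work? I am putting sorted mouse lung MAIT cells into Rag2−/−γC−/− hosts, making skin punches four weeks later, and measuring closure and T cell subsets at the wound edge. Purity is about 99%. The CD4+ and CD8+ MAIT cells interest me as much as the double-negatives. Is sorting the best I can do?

You can probably do better, and stray conventional cells have ample time to multiply. Try intraperitoneal anti-CD4 and anti-CD8, at 0.1 mg apiece, on days 2 and 5 after transfer only. Don't dismiss this because your cells bear the targets. In lung, the expanded graft retains approximately its normal MAIT frequency and subset mix, whereas conventional T cells are cleared. That is not established for skin, so first count each subset and tetramer-negative T cells there, with and without treatment. Add an antibody-only group when measuring closure.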